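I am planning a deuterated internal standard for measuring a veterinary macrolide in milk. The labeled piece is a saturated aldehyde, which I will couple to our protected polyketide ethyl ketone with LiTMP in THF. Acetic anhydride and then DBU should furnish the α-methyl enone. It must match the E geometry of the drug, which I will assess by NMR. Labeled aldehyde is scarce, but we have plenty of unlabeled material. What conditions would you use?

Let the enolate warm only to −50 °C, measured inside the flask. For partners like yours, that gives excellent E selectivity, whereas going above −30 °C sends about a quarter of the product to Z. That estimate comes from few examples, and it isn't known whether recooling undoes the damage.

Rehearse with unlabeled aldehyde. Add 2 equivalents of LiTMP dropwise at −78 °C, wait 30 minutes, and hold at −50 °C for 20 minutes. Back at −78 °C, drip in 1.5 equivalents of aldehyde. Quench with aqueous bicarbonate after 2 hours, chromatograph and combine the diastereomers. Acetylate in THF with 4 equivalents of acetic anhydride and 5 of DMAP for 30 minutes at 0 °C. Eliminate overnight with 35 equivalents of DBU in THF at room temperature. Follow each of those two steps with pH 7 buffer and purification. Expect around 60% overall.

Alongside, run a small duplicate whose enolate goes above −30 °C, and compare the crude enones by NMR to learn how sensitive your ketone is. Once the cold rehearsal gives clean E, commit the labeled aldehyde to that exact schedule.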